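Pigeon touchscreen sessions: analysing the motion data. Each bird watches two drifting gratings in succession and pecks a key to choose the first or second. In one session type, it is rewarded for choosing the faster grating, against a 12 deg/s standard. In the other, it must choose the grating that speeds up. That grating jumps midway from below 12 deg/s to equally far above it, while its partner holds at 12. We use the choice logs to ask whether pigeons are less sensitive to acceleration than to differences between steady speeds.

1. Code each acceleration trial as d = final speed − 12. A bird can earn its food just by choosing the faster finish, and the finishes differ by only half the jump.
2. Code steady trials as Δ = test speed − 12, so both scores describe differences between gratings.
3. Fit each bird's accuracy against d and Δ, reading both thresholds at 75% correct to match difficulty. Plot d/12 beside Δ/12.
4. Estimate d/Δ with a confidence interval. Given equal, independent Gaussian noise on each speed estimate, comparing finishes predicts 1, and comparing the changes within gratings predicts 0.71. Only a ratio reliably above 1 suggests a cost beyond scoring.
5. List the whole jump, 2d, as a labelled secondary result. It makes an equally sensitive bird look 1.4 to 2 times worse, and dividing by the initial speed exaggerates this further.
6. Interleave equal-speed probes in steady sessions, with one grating running longer. Test choices binomially against 50%, because favouring that grating suggests reliance on distance, and avoiding it suggests duration.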